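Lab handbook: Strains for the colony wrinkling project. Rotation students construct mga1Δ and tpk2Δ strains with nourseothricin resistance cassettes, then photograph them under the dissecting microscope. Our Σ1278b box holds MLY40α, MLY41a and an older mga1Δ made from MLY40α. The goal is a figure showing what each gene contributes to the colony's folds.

The two parents differ at RIM15, where MLY40α has the nonsense change 1216G>T.

1. Sequence RIM15 before transforming, because affected colonies look almost normal.
2. Build both knockouts in verified RIM15⁺ MLY41a. Defective RIM15 turns these mild deletions into severe ones, so even comparison with their own parent overstates them.
3. Relabel the older knockout as a double mutant, since it inherited the stop.
4. Photograph new knockouts beside MLY41a. Being MATα slightly reduces folding in this lineage independently of RIM15, so mixing mating types adds a second error.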